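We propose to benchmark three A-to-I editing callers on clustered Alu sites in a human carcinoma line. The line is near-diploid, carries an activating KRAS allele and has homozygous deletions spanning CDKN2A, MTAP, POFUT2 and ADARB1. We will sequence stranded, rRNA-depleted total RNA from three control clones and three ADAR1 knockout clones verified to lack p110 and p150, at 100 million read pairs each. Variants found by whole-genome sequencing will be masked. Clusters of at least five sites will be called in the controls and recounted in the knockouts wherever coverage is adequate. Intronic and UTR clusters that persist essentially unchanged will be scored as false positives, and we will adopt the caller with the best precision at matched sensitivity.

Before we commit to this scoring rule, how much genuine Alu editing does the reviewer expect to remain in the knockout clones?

Editing that survives an ADAR1 knockout normally comes from ADAR2. That enzyme is nuclear and can act on the duplexes formed by inverted Alu pairs, including those in introns, so in many lines your rule would risk scoring real editing as error, although results differ between labs on how much Alu editing ADAR2 sustains. Here, however, ADAR2 is already gone, because its gene, ADARB1, lies within one of the homozygous deletions. The knockout clones will inherit that loss.

Little else could supply the activity. ADAR3, encoded by ADARB2, is not known to be catalytically active, and the ADAT enzymes act on tRNA and are not plausible sources of clustered Alu edits. Survival of the interferon-inducible p150 isoform would matter, but you have verified that both p150 and p110 are absent. RNA edited before the knockout will have decayed or been diluted during clonal expansion. Neither the KRAS allele nor the other deleted genes provide another route to inosine in these transcripts.

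The remaining question is whether a cluster could appear to persist for reasons that make the scoring unfair. Genomic variants are masked, and any that escape masking are properly counted as false calls. The same is true of mismatches from reads misaligned among similar Alu copies, which should be largely indifferent to the knockout and are just what the benchmark ought to catch. Stranded libraries resolve the direction of the change, while the coverage requirement keeps a silenced transcript from being mistaken for lost editing. Scattered sequencing errors are very unlikely to reproduce a genuine cluster of five or more sites at its control level across three clones.

I expect essentially no genuine Alu editing to remain, in either introns or UTRs, and I am confident of that given the stated genotype. Clusters that persist essentially unchanged can reasonably be scored as false positives. Go ahead with the rule as proposed.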